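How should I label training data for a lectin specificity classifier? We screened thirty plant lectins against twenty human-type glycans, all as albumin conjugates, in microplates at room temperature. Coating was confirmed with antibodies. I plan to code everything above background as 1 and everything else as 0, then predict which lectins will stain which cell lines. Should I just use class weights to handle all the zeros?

Best answer: Label those zeros "unresolved" for now. A glycan that fails on albumin may bind on another carrier, even with confirmed coating, so your model could learn conjugate effects as specificity. Weighting cannot repair that.

Rerun the candidates on polyacrylamide and albumin together, at room temperature and 4°C, subtracting matched carrier blanks. Cross-check using glycosyltransferase transfectants and empty-vector controls. Assign 1 for repeatable, specific binding on either carrier, keeping the conditions as metadata. Reserve 0 for pairs that fail everywhere with functioning controls. How often labels will flip is poorly known, but your rerun will show you.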